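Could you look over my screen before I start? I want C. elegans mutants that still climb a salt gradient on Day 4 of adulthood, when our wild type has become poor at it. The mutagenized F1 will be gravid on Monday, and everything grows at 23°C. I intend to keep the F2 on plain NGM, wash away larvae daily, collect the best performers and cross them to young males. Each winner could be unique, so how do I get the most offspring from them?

Keep the males, since few self-sperm remain by Day 4, and add one day of FUdR at the start of adulthood. You may know this drug as a way to stop progeny hatching, which makes plain plates look safest for breeders. However, worms treated briefly and then taken off it can give more offspring when mated on Day 4 than worms never exposed.

Here is your week at 23°C.

1. On Monday, bleach the F1 and put the eggs on seeded NGM without drug. Call this hour 0.
2. On Wednesday, at hour 48, start 25 µM FUdR.
3. On Thursday, at hour 72, wash the worms onto seeded, drug-free plates. Do not leave them on FUdR as you would for a lifespan assay. Keep removing any larvae that appear.
4. On Sunday, at hour 144, run the salt assay, leaving out sodium azide.
5. Pool the winners with unmutagenized Day 1 males.
6. Take the cross to its F2 so that recessive alleles can show, then pulse and select again.
7. Once the pool clearly beats wild type of the same age, single out 8 to 16 worms and assay their lines on Days 4 and 5.

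Support for the pulse is thin, and this dose may not be the best one. Before going to full scale, set up four wild-type groups: pulse only, males only, both and neither. Count live offspring per mother from Day 4 onward and the share of mothers with any. If only half breed, for example, collect twice as many winners as you need parents.

Finally, make sure your lines resist this particular decline. Assay young adults on a gradient giving a half-maximal response to catch worms that are simply better at sensing salt, and check lifespan and self-reproductive span to catch those that age slowly overall.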